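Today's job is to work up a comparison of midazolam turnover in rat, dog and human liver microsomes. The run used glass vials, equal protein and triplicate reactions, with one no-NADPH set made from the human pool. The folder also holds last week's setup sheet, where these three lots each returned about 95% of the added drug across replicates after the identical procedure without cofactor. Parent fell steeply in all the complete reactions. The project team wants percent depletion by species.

Can the human control stand in for rat and dog? With a lipophilic substrate, that fails when the preparations lose different amounts by routes other than metabolism. The gap can be big enough to pass for an entire species difference, and matching the vials and protein does not exclude it.

The setup sheet settles the matter. These particular lots have already been through this procedure with this drug and no cofactor, and their recoveries were equal and nearly complete. There is no difference in background for the subtraction to turn into false metabolism. I will use the shared control as planned.

I will take the mean midazolam remaining in the control, subtract the mean remaining in each species' complete reactions, divide by the starting amount and multiply by 100. The steep falls are well beyond a background of about 5%, so disappearance of parent is a suitable readout. My table will give the three depletion values and their replicate spread, with the setup sheet attached. Nothing needs repeating.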